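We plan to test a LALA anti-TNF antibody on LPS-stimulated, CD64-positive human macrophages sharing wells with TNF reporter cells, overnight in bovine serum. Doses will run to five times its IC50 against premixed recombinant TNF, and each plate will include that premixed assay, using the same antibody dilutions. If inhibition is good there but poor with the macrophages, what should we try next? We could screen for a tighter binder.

Most people would first suspect a spoiled antibody stock, but good inhibition in the premixed wells would rule that out. I would look at timing, since your doses come from a test where the blocker meets its target in advance, and will be used where the target is still being made.

A blocker given a head start can finish binding before any receptor competes. Beside a living source, it must catch fresh, locally concentrated molecules for hours, which probably takes a higher dose.

Your macrophages are such a source, so your series may end before inhibition properly begins, and you could abandon a good binding site. With IL-23 from THP-1 cells, an Fc-silenced antibody needs roughly ten times its premixed IC50. Wild-type IgG1 stays near its premixed value, probably because CD64 holds it on the secreting cell and offsets the disadvantage. LALA removes that attachment. For TNF and primary macrophages this is only a suspicion, but you can check it before starting a screen.

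Put the same variable regions on a wild-type IgG1. Titrate both versions after premixing with macrophage-conditioned medium, and again in co-culture. Allow for a LALA IC50 up to twenty times baseline, and begin twelve threefold dilutions about a hundredfold above that. If the suspicion is right, the versions should match in conditioned medium, while in co-culture the wild type should stay near baseline and LALA should fall behind.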